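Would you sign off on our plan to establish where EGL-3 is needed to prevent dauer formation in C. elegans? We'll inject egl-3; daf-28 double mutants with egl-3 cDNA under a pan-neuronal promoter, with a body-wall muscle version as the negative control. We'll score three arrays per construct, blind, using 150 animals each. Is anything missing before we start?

The familiar objection is that convertase single mutants can look normal, but removing daf-28 already sensitises your strain.

What needs attention is the reliance on a promoter to confine an activity. Promoters determine where a protein is made, and a secretory protein may go on to function somewhere else. Your muscle control could therefore rescue, leading you to dismiss a sound experiment as leaky. Neuronal rescue, meanwhile, wouldn't establish that neurons are the necessary source.

EGL-3 can sometimes suppress dauers from tissues where its key substrates aren't seen, partially from muscle and at least as well from intestine as from neurons. Release of the enzyme may be responsible. This isn't widely established, and other labs find restricted rescue in other assays, so find out how yours behaves.

Make non-transgenic siblings the negative control, keep muscle as a test of distant action, and add intestine, which also normally expresses egl-3. Include daf-28 alone as the baseline, and measure expression before comparing tissues. Check the promoters with a cell-bound protein: the insulin receptor can rescue its own mutant from intestine while failing from neurons and muscle, but labs differ on this too, so confirm with a nuclear fluorescent reporter. Then answer your actual question by removing egl-3 from neurons and intestine separately in daf-28 animals, and confirming with single-copy rescue.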